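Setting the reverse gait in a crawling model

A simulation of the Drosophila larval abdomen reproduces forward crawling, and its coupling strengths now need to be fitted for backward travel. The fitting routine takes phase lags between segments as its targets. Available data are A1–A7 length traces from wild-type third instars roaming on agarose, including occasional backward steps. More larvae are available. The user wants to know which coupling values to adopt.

Occasional backward steps contain too few consecutive cycles to give dependable phase targets, and any error will pass into the fitted couplings. Longer filming helps little, since larvae spend under 1% of their time reversing. Pokes wear off quickly.

Collect sustained bouts before fitting. Knot a single dental floss filament around the thorax, indenting the cuticle without cutting it, and leave it in place. Expect 3–10 backward waves per bout. Pilot the tension, as it is not standardized.

Record the ventral surface on 0.8% agarose at 30 frames per second, and retain straight, symmetric bouts of at least three waves. Compute each segment's multitaper coherence with A7 at A7's dominant frequency. Confirm significance, unwrap the phases, and regress them on segment number. Fit the couplings to that slope, which should be around 36 degrees per segment in magnitude.

On limited evidence, these abdominal phases resemble those generated by the isolated nervous system, making them reasonable coordination targets. Do not use tied animals to set thoracic motion or natural reversal probability, or assume that their speed matches spontaneous crawling.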